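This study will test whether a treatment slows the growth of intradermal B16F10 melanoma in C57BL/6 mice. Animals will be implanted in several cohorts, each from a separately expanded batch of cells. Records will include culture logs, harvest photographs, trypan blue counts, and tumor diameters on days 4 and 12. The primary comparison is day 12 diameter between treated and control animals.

**Batch eligibility.** A batch qualifies only if it remained under 80% confluence throughout its three to five passages and always pelleted gray to white. Any culture yielding a black pellet will be replaced by a new thaw. Viability must reach 95%, but cannot override this rule. Blackening signals overgrown, dendritic cells that are alive yet form tumors poorly, leaving fewer usable animals and less growth against which to detect an effect.

**Animal eligibility.** Mice will receive 2 × 10^5 viable cells. Those with tumors below 2 mm on day 4 will be removed before allocation. Unless over 90% of a cohort exceed 2 mm, we will audit pellet color, culture density, counting, viability, and injection depth.

**Comparison.** Treatment will be randomized within cohorts, and diameter will be modeled on treatment and cohort. Sample sizes will assume that controls span roughly 5–15 mm on day 12.

**Limitations.** Evidence for the color criterion is narrow and does not establish melanin as the cause. We will therefore plot control diameters against each batch's recorded shade.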